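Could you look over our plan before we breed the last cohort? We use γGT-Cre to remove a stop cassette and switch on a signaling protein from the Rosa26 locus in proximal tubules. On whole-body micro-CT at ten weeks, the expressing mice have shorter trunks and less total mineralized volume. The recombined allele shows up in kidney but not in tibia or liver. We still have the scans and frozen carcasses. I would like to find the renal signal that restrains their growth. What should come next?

First, test spine from several of those carcasses for the recombined allele. γGT-Cre can act there while long bone stays negative. Vertebrae come from somites and the tibia from lateral plate mesoderm, so one cannot vouch for the other. Once the cassette is lost, even in an embryo, descendant cells can keep expressing your protein without Cre.

1. Sample lumbosacral vertebrae, spinal cord and tail vertebrae separately. Use kidney as the positive control and ear to screen for germline recombination.
2. Reopen every scan and count wedged or fused vertebrae by genotype. Score the next litters for curly tails from birth.
3. Measure limbs and spine separately. If the spine has recombined, trunk length and total mineralized volume may reflect local expression.
4. Locate any recombined cells with a reporter in embryos and adults, then repeat with an adult-induced proximal tubule driver.

The evidence for spinal activity is narrow and may not extend to your allele. Pursue a renal signal if recombination-negative bones also change and mineral and hormone measurements support it.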